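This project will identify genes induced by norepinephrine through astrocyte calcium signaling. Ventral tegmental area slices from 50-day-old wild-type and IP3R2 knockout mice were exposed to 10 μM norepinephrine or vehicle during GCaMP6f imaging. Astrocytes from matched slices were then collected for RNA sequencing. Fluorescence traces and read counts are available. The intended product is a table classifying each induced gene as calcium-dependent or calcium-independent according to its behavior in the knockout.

In this region, knockout somata may mostly remain responsive, sustaining roughly one third of the height of wild-type oscillations. Preserved induction therefore cannot establish calcium independence.

We will first verify wild-type activation, which varies inexplicably between laboratories, from nearly universal at 10 μM to inapparent at 40 μM. Without it, genotype interpretation stops.

Because knockout evidence is sparse, we will measure the remainder ourselves, comparing the shape, maximum and first-minute area of (F − F0)/F0 using pre-drug baselines. If signals persist, unaffected genes will be labeled only as not requiring IP3R2.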